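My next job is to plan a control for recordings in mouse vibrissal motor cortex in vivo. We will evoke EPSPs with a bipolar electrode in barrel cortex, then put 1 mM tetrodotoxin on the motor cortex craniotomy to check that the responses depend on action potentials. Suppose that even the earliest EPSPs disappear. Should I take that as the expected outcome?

Yes. I would look for surviving early EPSPs if I were shining strong light on opsin-bearing axons within motor cortex, where some responses do outlast topical tetrodotoxin. But my stimulus is an electrode in another area. Spikes have to travel from there to the terminals, so blocking them removes direct and relayed responses alike. Their loss can't distinguish the two or calibrate a latency cutoff, and 4-aminopyridine wouldn't restore conduction. I'll record a baseline, apply the blocker, confirm that the cell can't fire, and report abolished EPSPs as spike-dependent.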